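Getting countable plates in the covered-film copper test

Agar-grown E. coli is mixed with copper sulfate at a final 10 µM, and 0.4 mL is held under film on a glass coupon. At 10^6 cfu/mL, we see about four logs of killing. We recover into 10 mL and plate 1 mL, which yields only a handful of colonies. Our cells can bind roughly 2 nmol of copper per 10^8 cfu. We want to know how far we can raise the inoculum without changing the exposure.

The copper here is a dissolved salt on glass, so each film contains a fixed amount. Whatever the cells bind is not replaced, and an ordinary mass balance is the right guide.

Such calculations mislead on metallic copper, where E. coli's wet-film log reduction can stay roughly level from 10^5 to 10^9 cfu/mL, possibly because the surface resupplies ions. Even that needs a local check, since results differ among laboratories. This test contains no copper metal, so proceed as usual.

1. Calculate the supply as concentration × volume. Here, 10 µM × 0.4 mL gives 4 nmol, which is all the cells will encounter.

2. Calculate binding capacity as density × volume × capacity per cell. This gives 0.08 nmol at 10^7 cfu/mL, 0.8 nmol at 10^8 and 8 nmol at 10^9.

3. Choose 10^7 cfu/mL, because those cells can bind only about 2% of the supply. At 10^8 they could take a fifth, and at 10^9 their capacity exceeds the whole dose.

4. Confirm that this is countable. A four-log kill should leave 400 survivors, or about 40 colonies per plate. Plate more of the rinse if you need better precision.

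5. Keep the agar pre-culture, suspension medium and contact time unchanged. Growth history and time affect killing, and medium components also bind copper.

6. Calculate log10(control count / treated count) using copper-free films held equally long, so that handling losses are not credited to copper.

7. Compare a small inoculum's survival in saline, fresh recovery medium and recovery medium containing the carried-over copper. Similar counts show that killing stops at recovery.

8. Run the old and new densities together with three independent cultures before adopting the change, because the binding figure is approximate. If killing weakens, return to 10^6 cfu/mL and filter the entire rinse for counting.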